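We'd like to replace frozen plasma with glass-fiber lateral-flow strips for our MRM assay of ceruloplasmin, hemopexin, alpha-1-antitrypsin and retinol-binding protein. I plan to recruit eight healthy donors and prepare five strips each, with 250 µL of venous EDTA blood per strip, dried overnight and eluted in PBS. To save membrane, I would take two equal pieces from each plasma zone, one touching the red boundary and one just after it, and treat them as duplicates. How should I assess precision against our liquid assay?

Those two pieces won't be duplicates. Area for area, the 5 mm touching the red boundary delivers almost twice the protein of the 15 mm that follows, and within those 15 mm the yield tails off by about another quarter. This applies to abundant and scarce plasma proteins alike, so all four of your targets are exposed. You would be counting a reproducible difference in position as assay imprecision. Use separate strips as your replicates instead.

1. Keep some liquid plasma from every draw, and run replicates of it alongside the strips.
2. On each dried strip, leave the first 5 mm beyond the red cells behind. Take just one piece, 1.5 × 1.7 cm, ending about 20 mm from the red boundary.
3. Elute all pieces in the same amount of PBS. Determine total protein in each eluate, and digest equal volumes for MRM.
4. Rescale each response by the mean total protein across strips divided by the total protein of the strip it came from. If the mean were 2.0 mg/mL and one eluate held 1.6 mg/mL, you would multiply its responses by 1.25.
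5. Compute each protein's CV across a donor's five strips, and set it beside the liquid CV.

Step 4 is where you gain precision. Strips cut in the same place still come out high or low for all proteins at once. Whether the uneven yield along the membrane contributes to this is unproven, but the correction works: for proteins that are well measured in liquid, expect the average CV to shrink to less than half and land close to that of your present assay.

Store the uncorrected results too, since rescaling wipes out real differences in total protein among your donors. Also compare concentrations with the matched liquid, because a minority of proteins differ more than twofold despite good precision. Move a target to strips once its corrected CV is under 20% and its concentration agrees with the liquid result.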